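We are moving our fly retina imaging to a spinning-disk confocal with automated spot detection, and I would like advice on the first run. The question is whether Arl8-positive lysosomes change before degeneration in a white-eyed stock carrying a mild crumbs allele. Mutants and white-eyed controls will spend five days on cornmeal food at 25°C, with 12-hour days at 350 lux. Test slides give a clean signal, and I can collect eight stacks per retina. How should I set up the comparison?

The 350 lux in your incubator matters more than the microscope. This defect needs light, probably because rhodopsin turnover loads the lysosomes, so even excellent images could give a false negative.

Keep your five days and carotenoid-containing food, but supply 2,100–2,500 lux at the vials for 12 hours daily, with fully dark nights. This mutant's retina stays intact for ten days on that schedule. The settings rest on one allele in one laboratory, and the minimum intensity is unknown, so pilot your lamps. Controls should show Arl8 rows near the rhabdomere bases, which form reliably only with bright days. Any other mutant needs its own brightness and duration, since some degenerate despite dark nights.

Dissect both genotypes about six hours after lights-on and confirm intact rhabdomeres with phalloidin. Have the software outline longitudinal ommatidia without using Arl8, in slices at least 1 µm apart, and detect spots at least five standard deviations above the regional mean. Divide each stack's average spot size and intensity by that experiment's control mean. Your eight stacks together count as one replicate.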